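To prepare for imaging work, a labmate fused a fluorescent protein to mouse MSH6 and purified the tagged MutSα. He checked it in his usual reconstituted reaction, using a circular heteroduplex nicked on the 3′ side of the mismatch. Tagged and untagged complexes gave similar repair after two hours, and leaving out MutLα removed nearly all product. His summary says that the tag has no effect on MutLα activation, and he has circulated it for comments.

The standard check is the one he chose, a single buffer in which unmodified protein performs well, and it can overrate an altered protein. At 100 mM KCl, repair may look intact despite an activation defect that is severe at 140 mM. His omission control shows that MutLα is needed, but masked repair needs it too.

He should first establish the actual salt at each stage by multiplying each component's salt concentration by its volume, summing, and dividing by the reaction volume. A dilute tagged stock brings extra storage buffer, so the tubes must be balanced.

He should preserve MutLα dependence by starting near 0.2 nM EXO1 with 5 nM DNA and adjusting as necessary, since surplus exonuclease can take the long route around the circle. DNA, MutSα, MutLα, PCNA and RFC should spend ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before the rest goes in. ATP without divalent metal will not work, while the value of manganese may vary between preparations.

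The decisive change is to assay tagged and untagged complexes side by side at both 100 and 140 mM total KCl. Support for these figures is limited and comes from yeast proteins. If untagged mouse protein loses activity at 140 mM, he should step down to the highest level that leaves it unimpaired.

Next he should measure thirty-minute nicking at exactly those concentrations, leaving out EXO1, RPA and polymerase and probing the nicked strand from a denaturing gel. Long repair incubations can understate a partial loss.

From three or more experiments, he should quote (tagged − background)/(untagged − background) with each salt level. A lower ratio at higher salt indicates impairment. Any conflict between assays should be tested by raising salt where the fusion passes and lowering it where it fails, looking for both results to reverse. Finally, even a clean pass needs complementation in MSH6-deficient cells, because nicking can survive the loss of functions such as sliding clamp formation.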